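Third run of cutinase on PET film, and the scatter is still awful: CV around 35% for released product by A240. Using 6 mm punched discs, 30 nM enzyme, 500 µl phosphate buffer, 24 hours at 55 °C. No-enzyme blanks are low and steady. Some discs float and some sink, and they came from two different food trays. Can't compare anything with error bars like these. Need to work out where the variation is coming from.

My best bet is the trays. Crystallinity and thermal history vary between trays and between the base, wall and rim, and cutinase rates are very sensitive to both. Some trays also have a polyethylene sealing layer on one face. I'll use only the flat base of one tray, and weigh each disc.

Floating is next. Solid PET is denser than water, so floaters are probably held up by bubbles or surface tension, leaving less area wetted. I'll wash the discs in 0.1% SDS, rinse thoroughly with water and ethanol, then spin them under in degassed buffer before adding enzyme. After that come evaporation and enzyme loss to plastic, so I'll use tightly capped low-bind tubes, a heated lid and one master mix.

To separate these, I'll run six washed, submerged discs from each tray's base, plus six prepared the old way from one of those bases. Tight groups with different means would implicate the trays, while scatter only in the old preparation would implicate wetting or surface contamination. Weighing tubes before and after will reveal evaporation. I'll also spin samples, dilute to below an A240 of 1, and check the final pH, raising phosphate to 100 mM or more if it drops.

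If the CV stays above about 15%, I'll switch to commercial amorphous PET film, or sieved powder from a single batch.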